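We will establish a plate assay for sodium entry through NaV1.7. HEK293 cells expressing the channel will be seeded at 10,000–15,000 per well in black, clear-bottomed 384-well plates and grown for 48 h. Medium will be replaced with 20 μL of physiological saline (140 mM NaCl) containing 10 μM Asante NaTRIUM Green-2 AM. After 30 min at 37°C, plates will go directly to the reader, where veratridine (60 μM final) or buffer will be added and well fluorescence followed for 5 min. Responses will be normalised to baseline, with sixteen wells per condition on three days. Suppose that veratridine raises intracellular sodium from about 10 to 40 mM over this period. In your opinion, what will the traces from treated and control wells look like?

The obvious expectation is that veratridine wells will brighten over several minutes while controls stay flat. With an indicator dissociation constant of roughly 20 mM, going from 10 to 40 mM sodium raises occupancy from about one third to two thirds, so the cells themselves should brighten appreciably.

However, the reader measures the well, and the loading solution is still there. A few tens of thousands of cells occupy roughly 0.05 μL, about 400 times less than the 20 μL above them. Even if they concentrate the dye tenfold, they contain only a few percent of the total. The intact AM ester is much less responsive than the free indicator, but any fluorescence it has adds background, as does dye that has hydrolysed in solution or leaked from cells. That free dye sits in 140 mM sodium, where it is nearly saturated and bright. If only a tenth of the outside dye is in this form, it would outshine the resting cells roughly tenfold. Reading from below helps, but an ordinary plate reader still collects light from the liquid above the monolayer.

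This background is shared by both conditions, yet normalising does not remove it. It enlarges the baseline by which the response is divided, shrinking a large cellular change to perhaps a few percent. Adding liquid also disturbs the background, and continuing hydrolysis makes it drift. Sixteen wells will improve precision but will not restore a useful assay window.

I therefore expect treated and control traces to look much alike, with high starting fluorescence, an addition step, some drift and little or no veratridine-dependent rise, despite real sodium entry. Wash out the loading solution or add a membrane-impermeant quencher such as Ponceau 4R before reading. Veratridine should then give a clear rise over buffer, which tetrodotoxin should block.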